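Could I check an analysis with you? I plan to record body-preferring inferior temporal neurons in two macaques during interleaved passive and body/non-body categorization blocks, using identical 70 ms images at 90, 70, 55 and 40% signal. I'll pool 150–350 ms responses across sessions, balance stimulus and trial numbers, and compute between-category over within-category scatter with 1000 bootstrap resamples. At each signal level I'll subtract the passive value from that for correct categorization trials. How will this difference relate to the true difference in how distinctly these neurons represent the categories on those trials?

Let's start with what moves this index: the distance between category means relative to the spread within categories. Suppose the task only made neurons fire more. If we multiply every response by the same factor, both scatters grow equally and the ratio stays put. Adding a constant does nothing either. With Poisson-like spiking, higher gain can raise the ratio, but then the categories really are easier to distinguish, so we have measured a true improvement.

Now suppose distinctness were identical. Finite sampling gives us some between-category scatter by chance, but balanced stimulus and trial numbers make that bias similar in both conditions. It should largely cancel, leaving a difference near zero.

What about keeping only correct trials? Especially at 40% signal, we may be selecting trials on which the neurons happened to signal well. That would matter if we claimed that the task caused the whole improvement, but our question concerns those very trials, where the separation is real.

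So our difference should track the true difference in sign and approximate size at each signal level, within sampling error. We can run the analysis as planned and describe it as category separability on correct trials relative to passive viewing.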